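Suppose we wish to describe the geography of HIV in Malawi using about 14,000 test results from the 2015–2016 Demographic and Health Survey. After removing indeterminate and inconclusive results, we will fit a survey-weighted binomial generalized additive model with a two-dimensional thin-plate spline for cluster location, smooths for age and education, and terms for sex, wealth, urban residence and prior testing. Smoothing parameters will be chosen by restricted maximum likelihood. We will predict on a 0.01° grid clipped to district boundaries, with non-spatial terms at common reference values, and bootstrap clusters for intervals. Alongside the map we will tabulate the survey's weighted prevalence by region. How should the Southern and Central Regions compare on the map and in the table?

The map holds covariates at reference values, whereas the table describes the actual population, so adjustment could in principle alter the regional contrast. To erase it, however, those covariates would have to explain a roughly twofold difference in prevalence. The regions have similar age and sex structures, and both are mostly rural with one large city. Adjustment may soften the peaks at Blantyre and Lilongwe, while changing reference values only shifts all log odds equally. The Southern Region should therefore be clearly higher in both displays. Expect roughly 12–13% against 5–6% in the table, and a broad southern high on the map, with absolute levels depending on the reference person.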